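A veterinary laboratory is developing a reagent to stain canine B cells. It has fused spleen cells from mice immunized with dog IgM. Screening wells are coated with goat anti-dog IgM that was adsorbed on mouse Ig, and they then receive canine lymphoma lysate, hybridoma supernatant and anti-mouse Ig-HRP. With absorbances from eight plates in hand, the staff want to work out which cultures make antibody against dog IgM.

Color reports retained mouse antibody, which can arrive by two routes. It may bind the captured canine material, or the goat coat may bind it. The second route is plausible because mammalian μ chains share epitopes, and a largely IgG adsorbent removes few anti-μ antibodies. Any IgM producer could therefore outrank a true binder.

This is an extrapolation from limited experience with human IgM. Test it by adding irrelevant mouse IgM to coated and uncoated wells without lysate.

The procedure follows from the two routes.

1. Because the unwanted route carries IgM, add a parallel screen with protein G-HRP, which does not detect mouse IgM.
2. Because protein G binds whole goat IgG, coat that screen with F(ab')2 anti-dog IgM. Verify that lysate alone stays blank.
3. Because protein G may overlook weak IgGs, retain the first screen and isotype its hits.
4. Because true binding needs antigen, choose double positives that disappear without lysate, and confirm them on purified dog IgM and cells.
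5. Because specific IgMs can take either route, assess them on directly coated antigen.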